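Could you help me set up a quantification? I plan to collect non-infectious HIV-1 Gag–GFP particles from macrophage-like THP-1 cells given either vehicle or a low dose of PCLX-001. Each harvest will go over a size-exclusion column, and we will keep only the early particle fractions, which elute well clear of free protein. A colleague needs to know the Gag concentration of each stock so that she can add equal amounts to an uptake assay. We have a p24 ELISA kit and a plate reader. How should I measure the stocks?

Use the p24 ELISA. It suits these samples.

The assay misleads when it is run on whole supernatant and read as particle release. In one engineered, protease-deficient THP-1 line, PCLX-001 roughly triples supernatant p24 while particles become undetectable, probably because unassembled Gag reaches the medium. Your column separates particles from soluble protein before you measure anything, so the antigen in your stocks is particle-associated and the usual procedure applies.

1. Pool the particle fractions from each harvest, mix gently and record the volume. Use the same fraction boundaries for both conditions.
2. Take a small aliquot of each stock and treat it with the kit's lysis buffer. The antibodies need access to Gag inside the particle membrane. Keep the rest intact for the uptake assay.
3. Prepare several dilutions of each lysate, since the two stocks may differ considerably in concentration.
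4. Make the standard curve in matching buffer, and include column buffer as a blank.
5. Run standards, blanks and samples in duplicate on one plate, following the kit's incubation and washing instructions.
6. Subtract the blank and fit the curve. Use only dilutions that fall within its working range, and multiply each by its total dilution factor, including the lysis step.
7. Average the corrected values and report them as p24 equivalents per millilitre. If a stock falls below the working range, report that and prepare more concentrated material before using it.
8. Calculate the volume for each uptake well as the desired amount of p24 divided by the stock concentration. Top up with column buffer so that all wells receive the same volume.

No further separation is needed. Give your colleague the ELISA concentrations and have her match the inputs on those.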